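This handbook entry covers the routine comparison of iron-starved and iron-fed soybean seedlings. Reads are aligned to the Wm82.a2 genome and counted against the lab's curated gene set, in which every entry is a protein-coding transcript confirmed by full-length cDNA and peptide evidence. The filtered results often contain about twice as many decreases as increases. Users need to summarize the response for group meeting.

Analyze the counts as usual and report the imbalance.

1. Record which gene set was used, because it matters. The full Wm82.a2 annotation includes dozens of ribosomal DNA segments that can pass standard filters together when rRNA carryover differs, and those need a separate tally. Our set contains only confirmed mRNAs, so that cause is absent.
2. Normalize, test and apply the normal cutoffs. No extra screen is needed, since rRNA reads have no model to be counted under.
3. Summarize both directions with one entry per locus, so that splice variants do not inflate the totals.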